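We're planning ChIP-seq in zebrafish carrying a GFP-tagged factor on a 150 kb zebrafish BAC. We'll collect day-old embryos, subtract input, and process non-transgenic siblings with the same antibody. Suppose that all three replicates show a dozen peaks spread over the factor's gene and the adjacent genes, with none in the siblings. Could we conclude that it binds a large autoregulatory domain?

The usual objection would be that the antibody recognises some other protein, but your siblings would reveal that.

What concerns me is that the place you would be singling out is also the place where your fish have additional DNA. A readout driven by two quantities can't tell you which one went up. In lysate assays that detect binding through a probe's slower tumbling, residual nucleic acids give a positive reading without any target, probably by increasing viscosity.

For you, the unwanted quantity is the BAC's reads, which align to the native locus wherever the construct sits. Multiply both ChIP and input, and you multiply their difference too, while the siblings have no such boost. This probably explains why, in flies, suspect peaks can fill a BAC's source interval despite both controls. I can only suspect it in fish, but your domain might merely be the outline of your clone.

So that result wouldn't justify the claim. Map the clone's ends, and see whether peak density drops there by comparing equally long windows on either side. Leave the whole interval out by default, and derive the motif from the rest of the genome. Accept individual peaks only on independent grounds, such as a strong, otherwise uncommon match at a distinct summit. Call the rest unresolved, even at the factor's own gene.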